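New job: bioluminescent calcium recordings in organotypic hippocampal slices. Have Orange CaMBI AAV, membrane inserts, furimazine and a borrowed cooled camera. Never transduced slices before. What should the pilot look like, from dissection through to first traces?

I'd plan a three-week pilot with about 12 to 18 slices, aiming first for healthy tissue, visible expression and one convincing evoked response.

- On day 0, dissect P6 to P8 mouse or rat hippocampi in ice-cold, sterile dissection medium and cut at 300 to 400 µm. Place three intact slices on each insert over 1 mL of medium in a six-well plate.
- Culture at 35°C in 5% CO2, feeding every two to three days and keeping the tops exposed to air. A standard medium is 50% MEM, 25% heat-inactivated horse serum and 25% HBSS, supplemented with glucose and glutamine.
- Around day 3 to 5, put 1 µL of AAV on each slice without touching it. Compare roughly 10^12 and 10^13 vg/mL if your stock allows, and leave some slices untransduced. Early application helps because a glial layer soon covers the surface.
- At each feed, check CaMBI's orange fluorescence under blue excitation, which needs no substrate. Use high magnification, because overexpressed CaMBI 110 can form puncta, leaving cells fluorescent but barely luminescent and unresponsive. Allow about two weeks for expression, but record as soon as fluorescence is clear and diffuse, since it's uncertain whether or when puncta will form in slices. Choose translucent slices with clear cell layers.
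- To record, cut out the membrane around a slice and anchor it in carbogenated ACSF at 32°C, with the tissue facing the objective. Perfuse at 1 to 2 mL/min, recirculating to save substrate, and add fresh furimazine to about 10 to 20 µM.
- Use your highest-NA 10x or 20x objective, no emission filter, 4 × 4 binning and 1 to 5 second exposures. Record five minutes of baseline, a vehicle control, then 30 to 50 mM KCl for 30 to 60 seconds and washout, keeping furimazine constant.

For first traces, subtract background from regions over CA1, CA3 and dentate gyrus, then divide by a fitted baseline. Expect regional signals before single cells. If fluorescence is good and diffuse but luminescence is weak, try fresh substrate and longer exposures. If both are weak and there are no puncta, allow up to another week and check the promoter and titer. If cells are punctate, use less virus or record the next batch earlier.

While the slices mature, test the rig for light leaks with one-minute exposures.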